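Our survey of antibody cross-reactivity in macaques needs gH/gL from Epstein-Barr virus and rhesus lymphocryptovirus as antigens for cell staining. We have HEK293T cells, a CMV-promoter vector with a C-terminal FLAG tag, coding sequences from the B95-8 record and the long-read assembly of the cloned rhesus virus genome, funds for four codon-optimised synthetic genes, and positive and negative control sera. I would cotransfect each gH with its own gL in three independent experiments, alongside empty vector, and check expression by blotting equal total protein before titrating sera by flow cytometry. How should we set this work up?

We will be reading differences in staining as differences in antibody recognition, so we should consider what else could make one antigen dimmer. A faulty coding sequence could, but B95-8 is a functional virus whose large deletion spares these genes, and a long-read assembly of a cloned rhesus genome gives us no particular reason for suspicion. A gross truncation would also show on the blot. Since gH needs gL to fold and leave the endoplasmic reticulum, pairing each with its own partner is the right use of our four genes.

Macaque antibodies binding to human cells could mimic a positive result, but empty vector reveals that for each serum, and negative sera set the background. Three independent transfections cover ordinary variation between days.

What remains is that the blot counts protein throughout the cell, whereas sera see only the surface. If one complex is exported less efficiently, we could get equal bands and unequal staining, and mistake that for limited cross-reactivity. Positive sera would expose outright failure, but their own preference for one virus prevents them from measuring relative display. We do not know that export will differ, though our vector makes it cheap to find out. The tag on gH will be cytoplasmic, while the tag on gL should face outward, held there by gH. FLAG staining of intact cells should therefore approximate the amount of surface complex, assuming similar tag accessibility.

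We will order the four genes, clone each in frame with FLAG, and run the matched cotransfections, blots and serum titrations as proposed. From each transfection we will also stain one aliquot of live, unpermeabilized cells with anti-FLAG. If display is similar, we compare the background-subtracted titration curves directly, and if it differs markedly, we reduce the DNA for the stronger pair before spending the survey sera.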